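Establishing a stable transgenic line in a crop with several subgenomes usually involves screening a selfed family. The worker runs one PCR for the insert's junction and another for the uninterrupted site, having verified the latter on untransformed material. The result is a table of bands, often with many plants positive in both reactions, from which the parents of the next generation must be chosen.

Double positives arise in two ways. Hemizygotes possess both alleles. Homozygotes lack the intact target that normally outcompetes related loci, so their flanking primers may amplify a same-sized homeolog. Untransformed controls cannot reveal this error, whose frequency is uncertain.

1. Align all related copies. Anchor primer 3' ends on differences, enclose further diagnostic bases, and test both junctions.
2. Count carriers. With disomic inheritance, the probability that n include no homozygote is (2/3)^n.
3. **Sequence the double-positive plants' own flanking products**, unless close copies are absent or a confirmed homozygote already lacks the band under matching conditions. Compare them with the homeologs and the junction's genomic sequence.
4. Treat homeolog reads as probable homozygotes. Increase 3' discrimination until these plants lose the band and hemizygotes retain it. Keep one as a control.
5. Treat target reads as hemizygotes. If homozygotes never appear, suspect an abnormal insertion and prefer another.

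Verify important calls by junction PCR on about 16 unselected selfed progeny. Homozygotes give no negatives, while normal hemizygotes give at least one 99% of the time.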